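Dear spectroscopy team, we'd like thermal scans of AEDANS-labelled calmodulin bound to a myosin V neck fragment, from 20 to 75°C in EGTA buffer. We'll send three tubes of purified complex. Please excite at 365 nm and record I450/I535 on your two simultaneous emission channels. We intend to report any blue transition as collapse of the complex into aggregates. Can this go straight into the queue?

Lamp drift is the usual concern over so long a ramp, but it cancels in a ratio of two channels read at once.

What catches my eye is that all three tubes contain the assembled form, while the label belongs to a component that can exist independently. Once such a component lets go, its own structure determines what the probe experiences. Emission may move to shorter wavelengths without anything having aggregated.

Calmodulin leaving your neck fragment could do just that, in which case you'd publish an aggregation temperature for what was really loss of binding. This is only a suspicion for your protein. It comes from its relative, the myosin essential light chain, on which AEDANS can peak near 486 nm when free and 491 nm when bound. There, a blue thermal step most likely reflects release as the regulatory domain melts. Your site could shift either way.

Please add a tube of labelled calmodulin alone in the identical EGTA buffer. We'll compare its unheated spectrum with that of the complex, then scan both at 1°C/min. If the spectra coincide, release by itself won't explain a step. If calmodulin alone has a transition, its own melting may contribute. If it is bluer from the outset and shows no transition, treat dissociation as a leading explanation for a blue step in the complex.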